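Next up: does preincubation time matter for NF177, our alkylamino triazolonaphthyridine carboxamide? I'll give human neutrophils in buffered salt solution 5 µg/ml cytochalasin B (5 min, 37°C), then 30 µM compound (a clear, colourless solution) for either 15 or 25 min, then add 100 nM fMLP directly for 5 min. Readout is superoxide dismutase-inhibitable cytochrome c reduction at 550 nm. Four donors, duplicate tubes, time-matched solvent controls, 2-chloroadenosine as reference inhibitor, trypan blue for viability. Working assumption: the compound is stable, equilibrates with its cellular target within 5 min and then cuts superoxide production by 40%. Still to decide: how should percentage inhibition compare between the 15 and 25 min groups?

If equilibration takes no more than 5 min, both groups have reached the same target occupancy well before fMLP goes in. The compound is stable and is not washed out, so another 10 min adds nothing. The cells may respond somewhat differently after longer at 37°C with cytochalasin B, but calculating inhibition against each time-matched solvent control allows for that.

Could NF177 change the signal by scavenging superoxide or reacting with cytochrome c? A clear, colourless solution should contribute essentially nothing at 550 nm, and direct cytochrome reduction would subtract out with the superoxide dismutase tubes. Any scavenging would occur at the same 30 µM during the same 5 min burst in both groups. It could affect the apparent size of the inhibition, but would not create a difference between the times.

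I'll average the duplicates and compare the two times within each donor. I expect about 40% inhibition at both 15 and 25 min, differing only by experimental scatter, so 15 min is sufficient.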